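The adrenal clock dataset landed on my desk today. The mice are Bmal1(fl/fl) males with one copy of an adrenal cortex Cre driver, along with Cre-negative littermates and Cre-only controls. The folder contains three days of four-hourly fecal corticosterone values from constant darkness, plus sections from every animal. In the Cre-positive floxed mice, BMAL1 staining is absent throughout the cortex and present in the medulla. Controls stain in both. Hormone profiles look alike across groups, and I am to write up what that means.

Ordinarily I would compare single-copy Cre mice with controls and read matching rhythms as evidence that the gene is dispensable. That reasoning fails when the protein survives. It can happen with Crh-IRES-Cre and floxed Bmal1, where one copy leaves BMAL1 in CRH neurons and the remedy is two copies plus homozygous Cre-only controls. Not every lab sees the same dosage requirement, so anyone using a new pairing should check it by staining.

Here I have that check for each mouse. The cortex has lost BMAL1, and the stained medulla rules out a failed antibody. I have no reason to breed homozygotes, and I will use this cohort.

I will calculate daily amplitude per animal as the mean at circadian times 10–18 over the mean at 22–6, then examine peak clustering with a Rayleigh test. If the groups still agree and the confidence intervals exclude a meaningful difference, I will write that cortical BMAL1 is not required for the fecal corticosterone rhythm in males under these conditions.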